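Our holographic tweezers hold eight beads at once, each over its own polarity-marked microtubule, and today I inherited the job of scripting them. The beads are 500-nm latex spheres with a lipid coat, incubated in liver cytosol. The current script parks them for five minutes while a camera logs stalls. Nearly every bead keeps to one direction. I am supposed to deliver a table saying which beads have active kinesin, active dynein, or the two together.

What does five minutes of parking buy me? Motors on only about a tenth of the surface can reach the microtubule, and attached motors and the nearby glass probably hinder rolling. I may be interrogating the same few motors throughout. A fluid coat is no guarantee of mixing, since a diffusing motor can leave the contact patch much faster than it binds. Those mechanisms are uncertain, but I can test directly whether orientation matters. The table needs one entry per placement.

The script will do the following.

1. Allow each bead about 45 seconds to become active, and log the direction of several stalls.
2. Raise it clear of the microtubule and glass.
3. Blank its trap briefly so it tumbles. I will release one at a time and track it to avoid swapping identities.
4. Recapture it and record on its original microtubule.
5. Loop, writing "both" once it has clearly stalled in each direction.

To set the loop length, I need p, the chance that a bead with both motors pulls plus-ward. The plus fraction of one-way first placements gives a starting estimate. Assuming similar beads and independent placements, I miss a motor with probability pⁿ + (1−p)ⁿ after n active placements. Getting under 5% takes six at p = 0.5 and fourteen at p = 0.2. If all beads have both, a fraction 2p(1−p) should flip on the first retest, whereas single-motor populations give no flips.

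I will cross-check with ciliobrevin to inhibit dynein. Hidden kinesin should turn the motion plus-ward while the motile fraction holds. If beads stop, I will tug them with the trap, because one locked to its track says nothing about the opposing motor.

Diameter stays fixed, as larger beads can reverse more readily. Support for all this comes from simple lipid coats, so I need our own reversal rate.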